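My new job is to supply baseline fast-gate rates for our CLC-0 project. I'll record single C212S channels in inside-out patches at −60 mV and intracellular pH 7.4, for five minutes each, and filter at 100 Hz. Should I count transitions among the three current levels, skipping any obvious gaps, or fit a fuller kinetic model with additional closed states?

Counting assumes that one substitution has silenced the channel's other, slow gate. Small changes often weaken a function without ending it, and a sensitive measurement picks up the rest. An overexpressed "uncoupled" adrenaline receptor still gives a sizeable calcium signal, probably because the cell amplifies what little gets through.

To hurt me, leftover slow closures would have to occupy an appreciable share of the record. In Y512A they do, dragging down the opening rate unless zero-current events over about 50 ms are removed.

My construct, though, is C212S, which shows essentially no closures beyond 100 ms at exactly this voltage and pH. It inactivates more at pH 5, but I won't be working there. Additional states would have almost nothing to describe. I'll take the simple route and divide the opening and closing counts by the total time that pores spend shut and open, respectively.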